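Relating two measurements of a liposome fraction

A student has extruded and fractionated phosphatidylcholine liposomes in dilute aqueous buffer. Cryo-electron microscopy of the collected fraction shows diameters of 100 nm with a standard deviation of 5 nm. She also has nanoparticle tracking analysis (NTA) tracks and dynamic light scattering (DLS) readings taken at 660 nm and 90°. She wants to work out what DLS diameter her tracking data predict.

A standard deviation of 5 nm on 100 nm means that this fraction has almost no tails. That matters because converting broad vesicle distributions to intensity weighting typically leaves their relative variance about 40% below the DLS polydispersity index, probably by suppressing both tails. Such samples should be compared unconverted. Here microscopy independently establishes a narrow population, so the ordinary conversion can proceed.

1. Both instruments observe Brownian motion. Diffusion coefficient D gives diameter through d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity.

2. NTA follows individual particles, but short tracks give noisy sizes. Estimate bin counts Nᵢ by iterative maximum likelihood, starting flat and stopping when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. Normalise to pᵢ = Nᵢ/ΣNᵢ.

3. DLS registers each vesicle according to its brightness. A thin shell's mass scales as d², so its scattering scales as d⁴. Interference across the shell modifies this to w = d⁴(sin x/x)², where x = qd/2.

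4. The scattering vector is q = (4πn/λ)sin(θ/2). With n = 1.33, λ = 660 nm and θ = 90°, it is 0.0179 nm⁻¹.

5. Each bin therefore supplies a share of the light fᵢ = pᵢwᵢ/Σpⱼwⱼ.

6. The first cumulant averages D, which varies as 1/d, so the predicted diameter is 1/Σ(fᵢ/dᵢ). For so narrow a fraction, this is practically Σfᵢdᵢ.

7. Check how much the weighting can move the answer. Near 100 nm, w grows roughly as diameter to the power 3.4. The fractional shift in the mean is approximately that exponent times the relative variance, or 3.4 × (5/100)², which is under 1%.

She should compare the prediction with her measured cumulant diameter across replicates. A substantial gap would call for checking both instruments with monodisperse beads and looking for aggregates.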